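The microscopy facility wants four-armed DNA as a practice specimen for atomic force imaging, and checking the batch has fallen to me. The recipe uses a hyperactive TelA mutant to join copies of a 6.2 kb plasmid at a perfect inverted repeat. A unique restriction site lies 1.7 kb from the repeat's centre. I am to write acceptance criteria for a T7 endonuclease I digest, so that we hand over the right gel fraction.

What catches my eye is how these crosses are made. When hyperactive TelA builds a junction at a perfect inverted repeat, T7 endonuclease I tends to release the arms individually, as though it had cut every strand. If I required the familiar two-arm fragments, I could throw away a good batch.

I will have the reaction run on negatively supercoiled plasmid to favour recombination, with the restriction cut made afterwards. That gives arms of 1.7 kb and 6.2 − 1.7 = 4.5 kb. Those are my principal expected bands, even with just 3 units for 10 minutes at 30 °C. The 1.7 kb band should look weaker, because equal numbers of shorter molecules bind less stain.

I will allow, without requiring, bands at 6.2, 3.4 and 9.0 kb. They come from two-strand cleavage, with the last two representing joined like arms.

Each slow fraction needs its own purification and digest, or unreacted plasmid will mask the 6.2 kb product. The slowest may contain multimers with several junctions. These also give mostly single arms, though sometimes with more paired ones, so imaging must settle which fraction contains simple crosses.

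I need two controls. Purified material without nuclease will reveal arms left by ordinary telomere resolution. Unreacted linear plasmid with nuclease will reveal cutting at the site itself. A fraction passes if both are clean and digestion converts its slow band into the predicted fragments.

Should the facility ask about pairing orientation, single arms will not tell me, and I would try a time course with less enzyme. I would not count on an asymmetric centre without testing it beside the symmetric one, since it can still give single arms.

My criteria will specify no band ratios. The supporting evidence is qualitative, comes from one lab and leaves overdigestion open as an explanation.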